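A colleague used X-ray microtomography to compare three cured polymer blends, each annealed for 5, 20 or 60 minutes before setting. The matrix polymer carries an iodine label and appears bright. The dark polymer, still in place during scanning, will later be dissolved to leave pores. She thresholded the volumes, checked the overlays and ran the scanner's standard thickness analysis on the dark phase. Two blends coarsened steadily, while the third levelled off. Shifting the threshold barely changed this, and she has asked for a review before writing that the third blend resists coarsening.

The conclusion needs one more check, because the third blend may have droplets of bright matrix trapped inside its dark domains. Thickness analysis fits spheres between bright voxels, so any droplet acts as a wall. A central droplet of diameter d in a spherical domain of diameter D limits the largest sphere to (D − d)/2. Even a tiny one can cost half the diameter, although those off centre cost less. The overlays and threshold test offer no protection, since the droplets really are matrix.

I would repeat the analysis as follows.

1. Scroll through the dark domains of all three blends, paying most attention to the 60-minute scans.
2. Correct any brightness gradients, segment, and save that mask for phase fractions.
3. Find the bright connected components in 3D and pick out those wholly enclosed by dark phase. Do not fill individual slices, where real struts also look detached. Judge components at the scan edge by eye.
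4. Duplicate the mask, convert confirmed droplets to dark phase, and note their volume fraction. This is the change that matters most.
5. Analyse both masks for every sample with calibrated voxels. Say whether you report mean local thickness, which is volume weighted, or twice the maximum distance, which is the largest inscribed diameter.
6. Measure domains by hand from wall to wall, passing over droplets. Include droplet-free scans to reveal any offset between methods. The filling step rests on geometry and has little direct validation, so this comparison is necessary. Where droplets cannot be told from walls, give manual values and label them.
7. Confirm that the domains fit within the scanned height. Otherwise, scan a taller volume or use in-plane widths for everything.

Then replot diameter against annealing time. If the third blend catches up, its plateau came from inclusions. If it still lags and the hand measurements agree, slower coarsening is a reasonable interpretation.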